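A hasty viewer, seeing a mouse's brain brighten as it starts running, would credit the whole flash to neurons. Yet through the skull, even calcium-insensitive fluorescent proteins can brighten, possibly because tightening vessels hold less light-absorbing blood.

Insect anatomists face a stationary version. The springy protein resilin fluoresces blue, but so does the cuticle around it, and totting up blue regions tends to inflate its volume. In each field, a bystander shapes the number attributed to the target.

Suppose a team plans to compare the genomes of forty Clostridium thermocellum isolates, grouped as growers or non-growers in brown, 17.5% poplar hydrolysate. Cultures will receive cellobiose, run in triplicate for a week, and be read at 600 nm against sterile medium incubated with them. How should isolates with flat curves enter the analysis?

The bystander here is the liquor's colour. Like blood, it absorbs light and can change mid-experiment, but its loss would lower this reading. Weak growers could land in the wrong group and blur the genetic comparison, however well their triplicates agreed.

This bacterium can lighten poplar hydrolysate enough to read below the sterile blank, so those curves should be entered as "growth unresolved". To classify them, the team should read each culture and its own freshly spun supernatant against water, at matching dilutions, from inoculation onward. A difference that rises beyond replicate noise marks a grower. An isolate should join the non-growers only when cell counts or washed-pellet protein also show no increase that week.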